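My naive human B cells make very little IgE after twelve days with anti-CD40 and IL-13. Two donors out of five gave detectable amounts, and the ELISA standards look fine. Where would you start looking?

I'd start with the stimulus. IL-13 is a weaker IgE switch factor than IL-4, and naive cells need several divisions to switch, so two donors out of five isn't surprising. These are the causes I'd consider, likeliest first.

1. The cytokine signal may be too weak. Compare your IL-13 with IL-4 at 20 ng/mL, each with and without IL-21 at 20 to 50 ng/mL, which strongly promotes division and antibody secretion in human B cells.

2. CD40 stimulation may be inadequate. Soluble antibodies vary a lot, and you should see obvious clusters by day three or four. If you don't, crosslink the antibody or use multimeric CD40L.

3. The cells may be dying before they secrete. Try 50,000 to 100,000 per round-bottom well in 200 µL, and avoid edge wells. IMDM with 10% FBS, insulin and transferrin is a good starting medium.

4. Naive purity may differ between donors. A few memory cells could account for your two positives, so check IgD and CD27 after isolation.

To separate these in one experiment, take one producer and two nonproducers and run the four cytokine conditions with both your antibody and multimeric CD40L, plus controls without cytokine. Check CD23 at 48 hours, viability and CellTrace dilution on day five, and both IgE and IgG on day twelve to fourteen. Freeze a day-four pellet in case you need epsilon germline transcripts.

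If CD23 rises with IL-4 only, try fresh IL-13 at 50 ng/mL and stain for IL-13Rα1. Good CD23 with little division points to CD40 stimulation, while good division with antibody appearing only after adding IL-21 points to poor differentiation. If you stain for IgE, acid-strip first or block surface IgE and stain intracellularly, because CD23 captures it from the medium.

If you just need IgE, use IL-4 plus IL-21, with CD40L-expressing feeders as the fallback. If IL-13 itself is the question, ELISpot can pick up secretors too rare for your ELISA.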